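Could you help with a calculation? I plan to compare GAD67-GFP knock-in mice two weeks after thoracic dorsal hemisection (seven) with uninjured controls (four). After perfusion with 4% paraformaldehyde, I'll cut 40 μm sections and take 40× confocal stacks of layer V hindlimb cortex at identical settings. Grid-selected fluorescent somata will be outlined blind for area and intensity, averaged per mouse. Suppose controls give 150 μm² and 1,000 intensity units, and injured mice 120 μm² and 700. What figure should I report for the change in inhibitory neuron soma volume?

I start with the geometry. The area ratio is 120/150, or 0.80, and if somata shrink similarly in every direction, the volume ratio is 0.80 raised to the power 1.5, or about 0.72.

If that turned out to be wrong despite blinding and identical settings, where would I look? I would suspect the outlining. GFP here reports GAD67 promoter activity, so injury could dim cells without shrinking them, and even a blinded observer might draw a dim cell's edge further in.

How far would that edge have to move? The equivalent radii are 6.9 and 6.2 μm, so I need about 0.7 μm all the way round. A GFP-filled soma has a fairly sharp boundary, which a good 40× confocal objective blurs over roughly 0.5 μm. Even a fixed threshold at half the control brightness would sit at only 71% of the injured brightness, moving the edge inward by roughly 0.1 to 0.2 μm. That costs about 3 to 6% of the area, well short of 20%. Dimming could inflate the effect somewhat, but explaining all of it would take very blurred images or cells barely above background.

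I also wonder whether the faintest cells could drop out of the injured sample. To mimic this result, a substantial share of the large cells would have to vanish selectively. That seems unlikely when the average cell retains 70% of its signal, and losing small, faint cells would push the mean area up.

I would therefore report an estimated 28% reduction in the soma volume of GFP-positive inhibitory neurons, stating that it derives from a measured 20% reduction in area and assumes unchanged shape. Spherical equivalents are roughly 1,380 and 990 μm³. I would convert each cell before averaging per mouse for the final figure, and report the 30% fall in intensity separately.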